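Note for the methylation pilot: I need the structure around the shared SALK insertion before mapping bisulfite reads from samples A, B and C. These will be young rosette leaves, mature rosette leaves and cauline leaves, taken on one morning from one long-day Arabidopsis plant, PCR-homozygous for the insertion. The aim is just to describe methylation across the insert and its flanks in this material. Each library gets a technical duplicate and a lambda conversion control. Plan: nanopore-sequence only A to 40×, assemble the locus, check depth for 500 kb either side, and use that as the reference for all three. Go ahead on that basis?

The DNA in all three samples descends from one zygote. SALK insertions can contain tandem or inverted copies, vector backbone and rearranged flanks, but these generally arise at transformation and were inherited by this plant. Whatever structure is present in the young rosette leaves should therefore be present in the mature and cauline leaves. Segregation between individuals cannot intervene, because there is only one individual.

As the leaves develop, that DNA is copied and methylated. Older leaves undergo more endoreduplication, which multiplies the genome without rearranging the locus. A somatic recombination between repeats is possible, but it would have to occupy a substantial share of a sample to matter, and nothing described suggests that. Methylation may well differ among the leaves, but it leaves the underlying reference sequence unchanged. Long reads from B and C would thus be expected to rebuild the same locus.

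From A, the DNA becomes nanopore reads and an assembly. Coverage of 40× is reasonable for a homozygous locus, with junction reads tying the insert to its actual neighbours. A flanking duplication or deletion that genotyping PCR missed should appear in the planned depth profile.

The DNA for methylation analysis then undergoes bisulfite treatment. Unconverted cytosines could masquerade as methylation, which the lambda control measures, while uneven recovery and amplification show up between technical duplicates. At mapping, short reads from identical T-DNA copies may be assignable only to the repeat as a whole. That would limit resolution equally in all three samples, and further assemblies would not make those reads unique.

The resulting methylation fractions describe these leaves from this plant on one morning. Since that is the stated aim, the lack of biological replication does not undermine it. Go ahead with sequencing A alone and use its assembled locus as the reference for all three.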